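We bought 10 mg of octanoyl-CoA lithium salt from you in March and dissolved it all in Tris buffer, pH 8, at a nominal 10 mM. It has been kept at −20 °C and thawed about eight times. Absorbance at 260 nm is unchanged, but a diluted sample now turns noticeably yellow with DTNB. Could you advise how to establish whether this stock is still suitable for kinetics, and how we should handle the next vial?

Your stock has probably partly hydrolysed, and I wouldn't use it for kinetics until you have measured how much remains. Absorbance at 260 nm reports adenine, so it stays the same when the thioester breaks, whereas DTNB detects the released CoA. Tris at pH 8 encourages both hydrolysis and aminolysis, particularly while thawed.

First measure total CoA at 260 nm on a 200-fold dilution, using 16,400 M⁻¹ cm⁻¹. Then measure free thiol on a 100-fold dilution in 0.1 M phosphate, pH 7.5, with 0.2 mM DTNB. Read at 412 nm after two minutes against a reagent blank, using 14,150 M⁻¹ cm⁻¹. In a 1 cm cell, an absorbance of 0.14 corresponds to 1 mM free CoA in the stock, or about 10%. Make sure the diluent contains no reducing agent.

That is a minimum estimate, because CoA also oxidises to a disulfide that DTNB misses. To measure intact thioester, treat an aliquot with 0.1 M NaOH for about 20 minutes at room temperature, neutralise and promptly repeat the DTNB assay. The increase in thiol gives the usable concentration. Alternatively, C18 HPLC at 260 nm with a phosphate and acetonitrile gradient separates the earlier CoA species from octanoyl-CoA.

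As a working rule, above 95% intact is fine once you correct the concentration. Below about 90%, I would replace it, since free CoA inhibits many acyl-CoA enzymes and correction won't remove that effect. In between, compare rates with fresh material. Recheck any important results obtained recently with this stock.

Keep the next vial dry at −20 °C and let it reach room temperature before opening. Dissolve it in 10 mM sodium acetate at about pH 5, measure the concentration and freeze single-use aliquots, preferably at −80 °C. Keep the working aliquot on ice and dilute into assay buffer just before use. A DTNB reading on the first day will give you a baseline for later checks.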